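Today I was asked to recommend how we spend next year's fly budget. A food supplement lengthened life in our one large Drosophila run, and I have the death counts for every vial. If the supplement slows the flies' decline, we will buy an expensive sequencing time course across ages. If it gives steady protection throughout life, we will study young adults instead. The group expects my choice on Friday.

This purchase rests on whether the supplement lowers b or a in the Gompertz hazard, a·exp(bt), and a single run cannot settle that. The two estimates trade off. A few additional young deaths on the supplement can flatten the fitted slope, while unusually few can steepen it. Even a highly significant split might vanish next time with the survival benefit intact, because intervals from these vials leave out differences between runs.

My recommendation will therefore be to pay for a fresh run first, with new parents and food. On Friday I can show the Cox hazard ratio and survival curves, with a and ln(2)/b marked as provisional.

Afterward I'll fit each run on its own, timed from first supplementation, and take the treated-minus-control slope difference, Δb. I'll calculate z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²) and repeat that for Δlog(a). We commit only if the effects agree in sign and rough magnitude, since noisy estimates also give a small z. I know of this failure only from sparse mouse evidence, so our rerun will be the check for flies.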